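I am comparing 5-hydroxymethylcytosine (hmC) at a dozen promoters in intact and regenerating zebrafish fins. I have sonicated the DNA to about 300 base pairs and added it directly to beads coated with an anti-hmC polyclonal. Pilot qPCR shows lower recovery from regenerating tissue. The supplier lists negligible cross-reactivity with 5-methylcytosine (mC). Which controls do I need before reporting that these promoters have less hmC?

The usual approach is to spike in heavily hydroxymethylated DNA and methylated DNA, but that pair never tests whether the other strand affects detection. In a duplex CpG, an antibody may recognize hmC/mC and hmC/hmC while scarcely binding either hmC/C or mC/mC. It would pass both controls and still underreport tissue in which more hmC faces unmodified C. Raising its concentration need not help.

Since you want hmC irrespective of pairing, separate the strands. Heat both fin preparations at 95°C for ten minutes, chill immediately on ice, and precipitate with anti-hmC and control IgG in parallel. Compare recovery relative to input. You lose pairing information, but a decrease that persists in fully denatured DNA cannot come from this bias.

To interpret the pilot, use gel shifts with matched single-CpG duplexes containing C/C, mC/mC, hmC/C, hmC/mC and hmC/hmC, annealed with excess unlabelled strand. Measure shifted/(shifted + free) over several antibody dilutions. Weak hmC/C binding beside strong hmC/mC binding, without an mC/mC shift, identifies the problem. How widely it extends beyond one polyclonal is unknown.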